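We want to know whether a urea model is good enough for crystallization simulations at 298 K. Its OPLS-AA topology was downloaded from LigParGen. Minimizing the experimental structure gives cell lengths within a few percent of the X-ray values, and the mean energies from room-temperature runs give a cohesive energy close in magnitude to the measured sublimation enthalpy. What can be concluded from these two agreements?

The charges came from LigParGen, which calculates them per molecule, whereas tabulated OPLS-AA assigns them by atom type. This is effectively a different force field, and its tests follow from how each number arises.

Electrostatic pair energy is proportional to qᵢqⱼ/r, so scaling both charges by s scales it by s². Stronger charges pull against unchanged repulsion and can favor different packing. First, therefore, compare both charge sets on the hydrogen-bonding atoms, and carry the tabulated model along as a control.

Minimization only moves downhill to a nearby minimum. It cannot show whether thermal motion will escape that minimum. Hence, simulate about 5 × 5 × 5 cells for at least 10 ns at 298 K and 1 bar, scaling each axis independently.

That trajectory supplies the decisive evidence. Ordered molecules with equivalent axes fluctuating around one mean are acceptable. Order with persistent splitting means distortion. Disorder means a melt if molecules move, and an amorphous solid if they neither translate nor rotate. Expect LigParGen urea to become a dense amorphous solid.

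Cohesive energy is E(crystal)/N − E(isolated molecule), using mean potential energies and N molecules. Nothing in this expression requires order, and a strongly bound glass can match the sublimation enthalpy by accident. Make that comparison only after confirming the packing.

A finite run can also stay trapped, so repeat from another polymorph and at higher temperatures. Periodic crystals superheat, so this gives no melting point.

Finally, the same attractions operate in water. With one water model, check density, radial distribution functions and diffusion from dilute to supersaturated solution, taking D as one-sixth of the mean-square displacement slope. Excess density with slow diffusion suggests overbinding.

Accept only a model that keeps the packing and passes in solution. The charges are the likely culprit, but their role has not been isolated. Swapping only the charges would test it.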